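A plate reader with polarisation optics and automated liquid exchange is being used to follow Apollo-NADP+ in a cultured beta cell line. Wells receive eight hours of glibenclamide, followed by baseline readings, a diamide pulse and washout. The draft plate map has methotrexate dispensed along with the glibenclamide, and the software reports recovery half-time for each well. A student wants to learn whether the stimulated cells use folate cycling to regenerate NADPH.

**1. When should methotrexate be dispensed?**

It should go in one hour before reading, while glibenclamide stays for all eight hours. Stress appears to enlarge the NADP+ pool and recruit folate cycling to reduce it. Late inhibition strands that extra NADP+ in its oxidised form. Inhibition from the outset may also block NAD kinase, leaving no extra NADP+ to detect. Cutting the stress to an hour may prevent the adaptation altogether.

**2. Which number should be exported?**

Export each well's final washout anisotropy minus its anisotropy just before diamide. A more negative value than in stressed vehicle wells indicates incomplete recovery. Half-time, measured to half of the well's own rebound, can stay unchanged, so the default report could miss the effect.

**3. What would make the interpretation convincing?**

The deficit should appear with late methotrexate, but be absent in unstressed and continuously treated wells. Check absolute baselines and diamide drops, and try a second folate inhibitor, LY345899. Confirm the timing in this cell line, and measure NADP pools, since the kinase explanation is only inferred.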